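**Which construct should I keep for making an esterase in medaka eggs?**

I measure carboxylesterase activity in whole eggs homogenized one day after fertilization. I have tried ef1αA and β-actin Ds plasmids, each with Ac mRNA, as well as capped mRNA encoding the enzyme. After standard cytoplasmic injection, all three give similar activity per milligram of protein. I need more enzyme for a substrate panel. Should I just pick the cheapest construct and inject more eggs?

**Best answer:** Keep the ef1αA plasmid and inject it into the yolk. Your tie only describes the cytoplasm. In yolk, expect ef1αA to give around 3.5 times as much activity, whereas β-actin drops somewhat and mRNA gains little. People aim for the cytoplasm to get material into the embryo, but your homogenate also collects enzyme made outside it.

Deliver 2–4 nL of 10 ng/µL plasmid plus 100 ng/µL Ac mRNA into the yolk at the one-cell stage. Fewer eggs will survive, so inject about a quarter extra. Even counting the deaths, you should get about triple the yield per injected egg. After one day at 28°C, homogenize with the yolk included, starting at 40 eggs per 50 µL of buffer. Assay the cleared supernatant alongside uninjected eggs, which have esterases of their own.

The size of the gain rests on limited reporter evidence, so try your constructs at both sites before dropping any. Judge them by background-subtracted lysate activity, since counting expressing eggs hides differences in yield.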